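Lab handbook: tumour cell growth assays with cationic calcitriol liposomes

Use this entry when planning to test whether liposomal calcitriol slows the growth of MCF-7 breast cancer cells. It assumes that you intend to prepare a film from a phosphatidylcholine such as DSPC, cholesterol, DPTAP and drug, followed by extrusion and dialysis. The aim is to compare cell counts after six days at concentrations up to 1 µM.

1. Choose DOPC as the main phospholipid. It retains about 60% of the calcitriol, against about 2% for DSPC, and makes little difference to size or zeta potential. This choice has the largest effect on recovery. Exchanging DPTAP for DSPG will not rescue a DSPC preparation.

2. Add 150 µg calcitriol in ethanol to about 3 mg of total lipid, dry the film and hydrate it. Set aside a well-mixed aliquot, because you will need the starting concentration.

3. Extrude, then dialyse overnight against 400 mL of 10 mM phosphate buffer, pH 7.4, using a 100 kDa cutoff to let free drug out. Save the filter and dialysate for troubleshooting.

4. Assay calcitriol in the aliquot and the finished stock every time. Reversed-phase chromatography with detection at 252 nm works. Loading (%) = 100 × concentration after dialysis / concentration before extrusion. Expect to lose nearly 40% even with DOPC. Never release a batch on size and charge alone, since a DSPC batch can pass both and deliver a fiftieth of its nominal dose.

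5. Measure the stock's lipid, and calculate the lipid and volume that 1 µM calcitriol would bring into a well. Keep any batch for which the cells tolerate both, because low loading restricts the attainable dose without necessarily making the stock useless. Remake a failing DSPC batch with DOPC. For a failing DOPC batch, assay the saved filter and dialysate to trace the drug.

6. Include empty liposomes matched for lipid at each dose, since cationic lipid can itself reduce cell numbers. Include free calcitriol to show that the cells respond and to help confirm activity after a change of lipid.

7. Repeat the drug assay on stored stock before later medium changes, as it has not been established how well DOPC liposomes hold calcitriol over time.

8. Calculate stock volume as target concentration × final well volume / measured stock concentration. Treat the plates with that volume, and plot growth against those doses.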